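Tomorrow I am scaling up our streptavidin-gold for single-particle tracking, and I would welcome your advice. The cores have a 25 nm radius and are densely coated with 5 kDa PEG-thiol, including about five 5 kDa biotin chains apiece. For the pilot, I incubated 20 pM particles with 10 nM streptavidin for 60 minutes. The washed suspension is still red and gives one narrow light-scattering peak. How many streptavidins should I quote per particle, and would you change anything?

Don't quote a number yet, because it is probably below one. Your biotins are screened by equally long PEG, which can lower the association constant k to around 10²–10³ M⁻¹s⁻¹. At your concentration and time, f = 1 − exp(−kCt) predicts under 4% occupancy despite the hundredfold excess. Neither colour nor size would reveal that.

Before scaling up, switch the unfunctionalized PEG to 3 kDa and leave the biotin chains at 5 kDa. Feed these particles slowly into stirred streptavidin at 20, 200 and 2,000 nM, and allow an hour.

Wash them and bring all samples, including your pilot, to one particle concentration. Measure initial sticking rates on a biotin surface and subtract a blocked control. Take the new particles' plateau as the reference, provided it is comfortably below the transport limit.

Then estimate m = 5 × (rate/reference rate), with exp(−m) empty. Quote this as approximate, since it assumes five usable sites and capture proportional to loading. Below a fifth of the reference rate, look for many particles that never stick.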